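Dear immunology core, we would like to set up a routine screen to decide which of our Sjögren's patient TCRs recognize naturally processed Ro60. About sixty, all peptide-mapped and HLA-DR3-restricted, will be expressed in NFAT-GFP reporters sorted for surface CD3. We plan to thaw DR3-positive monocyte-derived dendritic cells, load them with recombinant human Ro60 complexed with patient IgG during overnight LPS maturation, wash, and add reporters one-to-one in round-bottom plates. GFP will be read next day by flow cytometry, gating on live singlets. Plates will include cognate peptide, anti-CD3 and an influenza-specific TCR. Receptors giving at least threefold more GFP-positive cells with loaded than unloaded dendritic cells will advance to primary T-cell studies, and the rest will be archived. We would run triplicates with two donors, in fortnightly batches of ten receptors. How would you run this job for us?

The dendritic cell in the unloaded well is a useful place to start, because every decision depends on it. It is human, so it already contains Ro60. After thawing, some of its neighbours die, and it spends the night eating their remains, which also contain Ro60. Autophagy may deliver its own supply to the same compartments. Meanwhile, LPS stabilizes peptide-loaded DR3 at its surface. By morning, our supposedly antigen-free cell may be displaying naturally processed Ro60, and washing will not remove it.

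Now we add a reporter with a sensitive receptor. It could respond in both wells. As a rough illustration, 25 percent positive without loading and 50 percent with loading gives only twofold, so we archive it. A weaker receptor going from one to four percent advances. We could thus discard the receptors that best recognize natural amounts of antigen.

Would the controls warn us? Cognate peptide and anti-CD3 establish that the reporter works. The influenza receptor reveals general stimulation, but cannot tell us whether another receptor's background reflects Ro60 recognition or tonic signalling. A second donor also supplies Ro60.

Other worries look smaller. LPS reduces antigen uptake as cells mature, but the complexes are present from the start. Residual LPS or IgG should not strongly drive NFAT after washing, and the influenza reporter would expose that. Overnight contact also gives GFP enough time to accumulate.

I am fairly confident that the ratio risks false rejections, although how many depends on the epitopes. We would run your screen with two changes. First, we would add HLA-DR blockade to loaded and unloaded wells and score against that baseline, retaining receptors with blockable responses in either. Second, we would test those responding without loading against a DR3-positive presenting line and its Ro60 knockout, advancing those whose response disappears with the knockout and returns with peptide. That separates natural Ro60 recognition from other DR-dependent reactivity.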